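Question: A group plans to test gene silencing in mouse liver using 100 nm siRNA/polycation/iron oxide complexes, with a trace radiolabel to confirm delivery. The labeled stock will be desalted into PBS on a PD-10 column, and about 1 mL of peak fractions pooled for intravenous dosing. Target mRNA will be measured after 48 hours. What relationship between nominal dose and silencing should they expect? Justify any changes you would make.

Model answer: The plan assumes that a cleanup removes small molecules and leaves the product otherwise unchanged. That is unsafe for particles built by electrostatic attraction. A new medium can weaken the repulsion between them, and contact with a separation material may encourage sticking. The product also emerges diluted.

Here the medium is PBS and the material is the desalting resin, which together probably explain why this step can yield aggregates of roughly 1–2 µm. Any siRNA trapped with them in the lungs would be unavailable to the liver. Silencing could therefore be weaker than the nominal dose warrants, and a good sequence might be rejected. Using the stock concentration would worsen the error.

The group should put the pool through a sterile 0.22 µm PVDF filter, which can restore a single small population while keeping about 80% of the material. A nonradioactive rehearsal should show a polydispersity index below about 0.3, and an agarose gel should show free siRNA only when heparin is added. Because the filtrate may be some twentyfold weaker than the stock, they must assay it against a calibration curve of the same particles. The injection volume, which must stay within permitted limits, is dose per kilogram × body mass ÷ filtrate concentration.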